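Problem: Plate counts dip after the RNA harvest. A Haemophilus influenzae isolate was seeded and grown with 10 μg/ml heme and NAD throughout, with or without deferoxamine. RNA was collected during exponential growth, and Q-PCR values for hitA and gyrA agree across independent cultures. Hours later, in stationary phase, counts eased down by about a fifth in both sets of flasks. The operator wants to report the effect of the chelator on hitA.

A late dip casts doubt on earlier RNA when cells from a low-heme seed have been transferred to broth without heme. Their reserves probably run short while counts still look healthy, and transcript yields can become erratic. These cultures had ample heme at every stage, so that cause is absent, and a small stationary-phase loss is unremarkable.

Keep the samples and the seed recipe. Subtract gyrA Ct from hitA Ct for each culture, then subtract the untreated difference from the treated difference to obtain ΔΔCt. Report 2^(−ΔΔCt) with the variation between cultures.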